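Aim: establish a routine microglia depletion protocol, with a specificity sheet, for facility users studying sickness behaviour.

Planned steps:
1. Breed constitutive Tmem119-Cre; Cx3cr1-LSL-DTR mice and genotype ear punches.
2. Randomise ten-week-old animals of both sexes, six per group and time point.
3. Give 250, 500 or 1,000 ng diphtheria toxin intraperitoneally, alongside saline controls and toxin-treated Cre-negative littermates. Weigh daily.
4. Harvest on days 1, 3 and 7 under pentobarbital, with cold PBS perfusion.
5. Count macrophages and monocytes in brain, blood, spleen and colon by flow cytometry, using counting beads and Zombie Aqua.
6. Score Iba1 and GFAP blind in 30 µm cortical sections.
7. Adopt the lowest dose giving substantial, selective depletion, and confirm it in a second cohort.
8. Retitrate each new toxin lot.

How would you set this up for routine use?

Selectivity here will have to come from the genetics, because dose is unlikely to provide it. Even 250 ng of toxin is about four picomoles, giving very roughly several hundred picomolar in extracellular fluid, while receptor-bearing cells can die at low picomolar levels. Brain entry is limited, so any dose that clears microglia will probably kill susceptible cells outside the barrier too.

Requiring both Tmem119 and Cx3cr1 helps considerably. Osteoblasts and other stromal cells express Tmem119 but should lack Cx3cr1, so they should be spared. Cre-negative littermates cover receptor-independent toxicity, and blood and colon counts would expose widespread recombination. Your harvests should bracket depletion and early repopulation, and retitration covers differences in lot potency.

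When does the two-gene requirement stop protecting a peripheral cell? A cell that never made Cre is safe, and one with a history of Cre but little Cx3cr1 activity may make too little receptor to die. A cell strongly expressing both is as valid a target as microglia. Your tissue list is adequate only if no such population lives elsewhere.

Deduction ends there, and the rest comes from a small amount of experimental data on this cross. Adult lung interstitial macrophages express both genes. A single 50 ng injection depletes them within 24 hours while sparing microglia, blood monocytes and alveolar, splenic and gut macrophages. After that dose they recover by about day 7, so late sampling misses the loss. Microglia are reduced at roughly ten times the dose, so a systemic dose that works in brain will probably hit the lung too. Whether that alters sickness behaviour is unknown, but it would rule out calling the protocol microglia-specific.

I would add lung to all three harvests, excluding CD11c-high alveolar macrophages and taking absolute counts of cells positive for CD11b, F4/80 and CD64, with any loss stated on the sheet. I would also add a 50 ng arm, six mice per time point, to validate as the users' comparison group for lung depletion with intact microglia.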